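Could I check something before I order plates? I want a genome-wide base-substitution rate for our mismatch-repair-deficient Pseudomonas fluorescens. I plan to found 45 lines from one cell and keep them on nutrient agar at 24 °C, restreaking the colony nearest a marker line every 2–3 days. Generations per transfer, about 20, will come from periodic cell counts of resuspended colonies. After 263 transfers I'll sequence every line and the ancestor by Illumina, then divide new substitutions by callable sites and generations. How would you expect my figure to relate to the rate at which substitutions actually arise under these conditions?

The main thing that could separate your figure from the true rate is selection during colony growth. Lethal substitutions are never recovered, and strongly harmful ones are under-represented. However, picking by position and bottlenecking to one cell every 20 generations lets drift dominate for effects below a few percent. To halve your estimate, selection would have to remove half of all substitutions, whereas a rough expectation is a loss of a few to ten percent. Comparing nonsynonymous and synonymous counts with the expectation from your spectrum will check this.

The denominator also deserves attention. Twenty generations implies about a million cells, which is a small colony. If colonies really held 10^8 cells, that would be 27 generations, and using 20 would inflate the rate by a third. Your periodic counts address this, provided you sample colonies of the age and size you transfer and disperse them thoroughly.

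I would expect your figure to be a good estimate of the rate at which substitutions arise, probably slightly low and roughly within 10–20%. About 5,260 generations in each of 45 mutator lines should give thousands of substitutions or more, so generation counting will limit precision more than sampling will. Go ahead and order the plates.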